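An enzymologist would naturally assume that giving an inhibitor extra time with its target can only help. Yet when the target comes in crude cell membranes, an hour's head start can erase the effect of the drug lomitapide, possibly because other enzymes in the preparation destroy it.

Protein purifiers can also be punished for patience. Certain proteins condense into droplets when a solubilising tag is removed. Adding arginine early can bring them back into solution, whereas by the next day this is harder. The mechanisms differ, but in both cases a step regarded as waiting is long enough to alter the material.

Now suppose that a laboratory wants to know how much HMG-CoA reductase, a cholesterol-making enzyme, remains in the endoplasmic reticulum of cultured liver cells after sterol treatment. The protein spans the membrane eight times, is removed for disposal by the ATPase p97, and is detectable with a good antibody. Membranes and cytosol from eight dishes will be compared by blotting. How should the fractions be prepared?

Any gentle homogenate will leave this protein alongside the machinery that removes it, much as lomitapide is left among enzymes. Continued extraction would inflate the soluble share, and sterols could get credit for work done in the tube. As with the droplets, intervention should come early, though here there is an enzyme to block.

For the reductase this remains a suspicion. The precedent is MITOL, a mitochondrial protein with four membrane spans, whose overexpressed, tagged form can appear substantially in the cytosol during fractionation, probably through p97. Lysis with the p97 inhibitor NMS-873, followed by stepwise spins, gives usable MITOL fractions, although how much the inhibitor contributes is unknown.

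The laboratory should therefore lyse matched dishes with 10 µM NMS-873 or vehicle, keeping the drug off living cultures, where it would block real extraction. It should work quickly on ice, remove nuclei, spin at 3,000 × g and then 100,000 × g, and blot equal cell equivalents of every fraction. If the inhibitor lowers the soluble share, it belongs in the buffer. If not, the next tests are a dose series and a deliberately delayed homogenate.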